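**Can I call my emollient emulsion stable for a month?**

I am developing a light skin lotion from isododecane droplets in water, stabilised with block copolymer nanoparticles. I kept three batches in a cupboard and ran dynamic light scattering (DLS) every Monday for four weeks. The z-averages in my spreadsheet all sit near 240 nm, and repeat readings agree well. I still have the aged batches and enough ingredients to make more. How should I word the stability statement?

**Best answer**

Writing "stable for a month" could pass a lotion that has coarsened. Slightly water-soluble oils migrate from small droplets to large ones, which is called Ostwald ripening. In particle-stabilised nanoemulsions, the z-average can stay nearly flat for weeks while the distribution widens or develops a second population, however well your repeats agree.

Start by retrieving the first and last polydispersity values from your DLS files. A clear rise is evidence of broadening. Then use analytical centrifugation, which resolves distributions better because it separates droplets by size before detecting them.

1. Make replicate batches and measure them fresh and weekly. Try 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm.
2. Convert each creaming velocity v to a diameter with d = √[18ηv/(Δρa)], where η is the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. Using the oil's density neglects the denser shell, which biases absolute sizes but is acceptable for tracking change.
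3. Overlay the volume-weighted cumulative distributions. Report the mean, the standard deviation and any coarse tail or second population, judging changes against replicate scatter. Pay most attention to width, since it may show ageing more clearly than the mean.
4. Look for large droplets under an optical microscope.
5. To test whether ripening is responsible, age a squalane version alongside. That oil is far less soluble and should change little at room temperature.

Nobody has settled why the z-average misses this growth, and the evidence covers only a few related copolymer systems, so your lotion may prove fine. Until you have more than z-averages, write: "The z-average was constant within repeatability over four weeks. Because it can miss ripening in such emulsions, the extent of coarsening is undetermined."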